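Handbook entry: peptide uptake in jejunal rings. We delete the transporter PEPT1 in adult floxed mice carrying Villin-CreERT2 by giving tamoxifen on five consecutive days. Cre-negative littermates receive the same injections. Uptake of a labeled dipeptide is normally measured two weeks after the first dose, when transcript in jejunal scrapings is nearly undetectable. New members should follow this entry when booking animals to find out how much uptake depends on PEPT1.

1. Consider how quickly the tissue renews. Deletion stops new synthesis but leaves existing protein in place. In long-lived kidney tubule cells, a stable transporter can outlast its mRNA by weeks, which justifies a wait of about five weeks and a booster. Jejunal enterocytes are shed within days and take their protein with them, so that concern does not apply here.

2. Keep the day 14 booking. This driver recombines in crypt stem cells, and by then their descendants will have repopulated the villi. Three further weeks would only add cage costs.

3. Cut rings from the same position in every mouse, because transporter abundance varies along the intestine. Run knockouts alongside their injected littermates so that tamoxifen exposure and assay conditions match.

4. Save adjacent mucosa for the routine immunoblot, which documents the knockout in the animals actually tested.

5. Normalize uptake to tissue weight and compare genotypes as usual. The difference estimates the PEPT1-dependent share of uptake.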